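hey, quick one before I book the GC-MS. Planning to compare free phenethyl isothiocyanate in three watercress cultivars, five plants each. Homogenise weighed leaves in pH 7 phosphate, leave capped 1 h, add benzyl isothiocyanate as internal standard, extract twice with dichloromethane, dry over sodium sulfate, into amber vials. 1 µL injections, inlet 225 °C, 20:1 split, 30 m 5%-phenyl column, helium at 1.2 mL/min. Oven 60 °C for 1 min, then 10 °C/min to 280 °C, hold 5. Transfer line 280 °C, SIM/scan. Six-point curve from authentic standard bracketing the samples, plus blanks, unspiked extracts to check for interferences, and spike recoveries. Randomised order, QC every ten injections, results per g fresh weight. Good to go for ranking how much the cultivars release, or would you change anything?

We are measuring something the leaf makes after it is crushed, so let's check the chemistry before the instrument. Myrosinase has to convert gluconasturtiin into phenethyl isothiocyanate, and fresh tissue held for an hour at pH 7 gives it suitable conditions. Capping limits evaporation. Some substrate may become nitrile, and some product may bind to proteins or thiols, perhaps differently between cultivars. That would matter if we were inferring total glucosinolate content, but here those processes help determine the free amount we want to compare.

Next comes the internal standard. Benzyl isothiocyanate occurs naturally in some cresses, which could distort our ratios, but the unspiked extracts will reveal any native peak or overlap. Adding it after incubation limits its time to react with the homogenate while still letting it track extraction and evaporation losses. Both compounds partition well into dichloromethane, and the spike recoveries will expose poor extraction or a matrix effect.

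Could the inlet destroy the analyte? That is a real concern for sulforaphane, whose sulfoxide side chain breaks down readily when heated. Phenethyl isothiocyanate lacks that group and should tolerate 225 °C, especially with the short residence time of a split injection. The column and ramp should separate it comfortably from the benzyl compound, with both eluting well before the final hold. Watercress generally releases plenty, so a 20:1 split with SIM should leave ample signal, and the bracketing curve covers the working range. Leaf pigments may gradually dirty the liner, but the regular QC injections would show the resulting drift.

Finally, differences in leaf water content could influence results per gram fresh weight, but that is a legitimate basis for comparing what fresh leaves deliver.

I see little risk that any of these steps would distort the ranking, and I am fairly confident the method will measure free phenethyl isothiocyanate released under these conditions. We can book the GC-MS and go ahead as planned.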